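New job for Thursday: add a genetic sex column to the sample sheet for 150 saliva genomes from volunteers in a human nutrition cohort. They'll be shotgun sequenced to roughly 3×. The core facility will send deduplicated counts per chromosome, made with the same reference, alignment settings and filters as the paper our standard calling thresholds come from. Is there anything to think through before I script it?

A rushed answer based on raw counts would confuse chromosome length with copy number, so I must convert to reads per base first. Then I divide the X figure by the average of the 22 autosomal figures, which gives Rx. For its standard error, I take X over each autosome in turn and divide the standard deviation of those ratios by √22.

Could the thresholds themselves mislead me? They can in modern sheep aligned to Oar_v4.0 and filtered at mapping quality 20. Ewes there come out around a quarter short of the expected 1.0, beneath the usual female threshold, and the thing to try is a lower pair of cutoffs checked on animals of known sex.

But that trouble comes with carrying thresholds into a setting they weren't made for. My volunteers are people, and the facility's processing matches the source of our thresholds. I have no reason to move them. The script will write XX for Rx − 1.96 × SE > 0.80, XY for Rx + 1.96 × SE < 0.60, and undetermined otherwise.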